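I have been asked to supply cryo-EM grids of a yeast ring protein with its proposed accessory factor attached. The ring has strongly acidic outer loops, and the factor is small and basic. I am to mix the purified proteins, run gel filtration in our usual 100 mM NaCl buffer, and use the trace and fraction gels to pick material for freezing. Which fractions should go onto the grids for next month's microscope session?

Acidic loops facing a basic factor suggest charge attraction, so our buffer could leave me freezing bare rings. Adenovirus hexon keeps lactoferrin at 5 mM NaCl and largely loses it at 10 mM. My pair may differ, so I'll compare 5 and 100 mM, with single-protein controls and a precipitation check. A missing factor peak could just mean sticking to resin. If only low salt works, I'll confirm binding without a column and won't assume it matters in yeast. I'll freeze only fractions where the gel shows both proteins eluting together.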